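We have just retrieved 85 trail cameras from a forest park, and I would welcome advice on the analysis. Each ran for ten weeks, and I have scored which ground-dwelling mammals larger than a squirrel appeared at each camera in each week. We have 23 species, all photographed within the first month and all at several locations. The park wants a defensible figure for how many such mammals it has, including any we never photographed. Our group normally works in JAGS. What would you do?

Treat cameras as sites and weeks as visits, append blank histories for hypothetical mammals, and fit a community occupancy model in which N totals the inclusion indicators. Put Beta(0.001, 1) on inclusion probability and give the logit-scale means normal priors with a standard deviation around 2.25.

Before the full run, simulate occupancy ψ and weekly detection p from a short fit's community distributions and calculate the mean of [1 − ψ(1 − (1 − p)^10)]^85. That is the proportion your cameras missed, and I suspect it is negligible.

Oddly, this puts you at greatest risk of a terrible R-hat for N, anywhere from over 1.5 to infinity, because the indicators seldom change state. A skimpy deployment missing over about 15–20% of species would usually escape that trouble, at the price of an imprecise figure that often overshoots.

The usual remedy of running longer may disappoint. Give each chain a different set of starting indicators, so agreement on 23 isn't built in. Confirm separately that the hyperparameters have converged, then examine N chain by chain, and describe any continued stalling beside your figure. Other samplers or parameterizations may behave differently, so recheck if you switch.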